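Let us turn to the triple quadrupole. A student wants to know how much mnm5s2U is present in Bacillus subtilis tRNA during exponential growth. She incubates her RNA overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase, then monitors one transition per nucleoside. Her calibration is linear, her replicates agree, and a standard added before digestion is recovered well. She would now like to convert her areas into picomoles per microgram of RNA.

Those areas arise in two stages: enzymes cut the RNA, and the instrument records only the pieces it was told to select. This digestion can leave mnm5s2U as the free nucleoside, a resistant dinucleotide with the neighboring uridine, and an unidentified product 154 Da heavier than the nucleoside. Her transition sees only the first.

Could she just digest harder? That shrinks the dinucleotide, but its cleavage apparently also generates the heavier product. And her spike? It was never part of an RNA chain, so it cannot reveal losses during cleavage.

She must therefore inject again. First, she includes protonated precursors at m/z 304.1, 458.1 and 610.1. For the seleno relative she would use 352.0, 506.0 and 658.1, and for the geranyl relative, 440.2, 594.2 and 746.2. In negative mode, subtract 2.015.

Second, she searches the entire gradient, because the forms need not elute together.

Third, she checks each candidate's isotope pattern, modified-base fragments and absence from an enzyme-only blank, then builds transitions from the observed fragments.

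Fourth, she divides each form's area by its own response factor and adds the three amounts. Her standard calibrates only the free form, so assuming equal responses makes the sum semiquantitative.

Fifth, she varies enzyme dose and time, asking whether the sum holds steady as the forms redistribute. Ideally, she also digests a known amount of an oligonucleotide carrying the modification.

Finally, she decides what to report. If the extra forms are negligible, her original calibration stands. If they are substantial and cannot be calibrated, she validates another digestion, gives the free nucleoside as a lower bound, or claims detection only.

Bear in mind that the evidence is qualitative, from negative-mode work in a single laboratory. The product's structure, mechanism of formation and abundance are unsettled, so she cannot borrow a correction factor. She has to examine her own digest.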